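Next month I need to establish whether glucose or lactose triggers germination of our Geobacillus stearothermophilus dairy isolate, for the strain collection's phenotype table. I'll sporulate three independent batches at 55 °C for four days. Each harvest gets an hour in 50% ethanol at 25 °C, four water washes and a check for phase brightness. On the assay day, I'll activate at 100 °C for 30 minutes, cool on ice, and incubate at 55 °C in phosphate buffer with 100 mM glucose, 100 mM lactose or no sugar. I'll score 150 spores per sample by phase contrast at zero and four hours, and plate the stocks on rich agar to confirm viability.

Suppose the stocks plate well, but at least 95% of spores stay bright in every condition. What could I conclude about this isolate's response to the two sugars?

Spores lose their brightness as the core takes up water, and that does not require growth, so the lack of other nutrients would not hide germination once it had occurred. Four hours at 55 °C is a reasonable opportunity for this thermophile. Counting 150 spores from each of three batches could miss a small responding minority, but hardly a strong response. I would trust the observation that these spores mostly stayed dormant.

The table, however, will describe the isolate, and every spore I test will have been through ethanol and boiling. Do I know that they can still respond normally afterward? Spores generally survive both, but survival is a weaker requirement than an unchanged response to one sugar. Nutrient sensing relies on receptors in the inner membrane, and solvent or heat treatment can alter responsiveness without killing. Ethanol at room temperature is fairly mild, and boiling is a usual activation for this species, yet I have tested neither on this isolate. Three batches would simply repeat any effect of the preparation.

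Good plating only partly reassures me. Rich agar offers many germinants and much more time, so spores with an impaired sugar response could form colonies by another route. Plating the stocks also says little about their state after activation. My no-sugar control cannot help, because it should stay bright either way. A true nonresponder and a responder that I had left unresponsive would give identical results, and I could put a false negative into a table that others will reuse.

I could conclude only that neither sugar alone triggered appreciable germination within four hours after this preparation. The negative may well be real, but I would not yet enter it as a strain trait. Next month I will split each harvest between ethanol treatment and water washing alone, and include a rich-medium positive control after activation, scored by the same microscopy. If that control darkens while both preparations ignore the sugars, I will record both as negative under the stated conditions.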